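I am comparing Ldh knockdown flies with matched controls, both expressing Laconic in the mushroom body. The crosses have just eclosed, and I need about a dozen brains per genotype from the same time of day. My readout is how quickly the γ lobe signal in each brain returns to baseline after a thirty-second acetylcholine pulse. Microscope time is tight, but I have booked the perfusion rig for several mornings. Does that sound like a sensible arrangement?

Yes, keep those bookings and image live. Live imaging becomes a needless bottleneck when the question is only a resting difference between genotypes, which remains detectable after 30 to 45 minutes in ice-cold 4% paraformaldehyde. Your readout is recovery over time within each brain, and a fixed brain cannot supply that.

Record a baseline, deliver the pulse, and follow YFP/CFP until it settles, remembering that the ratio falls as lactate rises. Alternate genotypes at the same hour each morning, and compare recovery times using one value per brain.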